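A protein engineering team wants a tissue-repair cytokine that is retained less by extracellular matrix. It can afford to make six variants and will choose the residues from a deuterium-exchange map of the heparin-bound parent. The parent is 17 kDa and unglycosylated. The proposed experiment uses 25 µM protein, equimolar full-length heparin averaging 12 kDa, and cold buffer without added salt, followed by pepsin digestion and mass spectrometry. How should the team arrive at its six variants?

Question 1. Why should the team first lower the heparin to one chain per five proteins?

Answer. The variants will be only as good as the map. When a small protein meets long heparin in low salt, even a 1:1 mixture can appear protected all over and yield few usable peptides. That leaves no basis for preferring one residue to another. In α1-microglobulin, protection is already widespread at 2:1, and strongly protected regions lose the most coverage. At 5:1, coverage is better and protection is localized, with the main regions taking up about a third to a half less deuterium at 30 seconds. It is a fair bet that this cytokine will also benefit.

Question 2. Which samples should the team prepare?

Answer. Findings differ among labs, so the team needs a titration of its own. Heparin in mg/mL equals protein (µM) × chain mass (kDa) / (1000 × proteins per chain). That gives 0.06 mg/mL at 5:1, 0.15 mg/mL at 2:1 and 0.30 mg/mL at 1:1. Prepare those three, a heparin-free reference, and a control given the 1:1 dose only when it is quenched. Label replicates of each for 30 seconds, digest them identically, and compare coverage and uptake.

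Question 3. How do those results lead to a choice of residues?

Answer. If the quench control deteriorates, heparin is interfering after labeling, and a first try would be to remove it before digestion. If only the samples labeled with heparin suffer, one might suspect aggregation or contacts spreading over the protein. If no sample shows protection, confirm binding in the labeling buffer, for instance by a size-exclusion shift, and then add more heparin.

A 1:1 map with localized protection and good coverage can be used as it stands. Failing that, the team should start from 5:1, adjust the ratio as needed, and draw its six variants from basic residues in the reproducibly protected patches.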